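The oil-mist assay is meant to rank bacterial colonies by surfactant activity, using the halo that forms around each. Halo width also reflects how far the molecules travel, so a potent strain can rank low, probably because its poorly soluble product stays near the colony.

Picture memory tests have a comparable flaw. Rejecting a near copy of a studied image earns credit for noticing the alteration, but failing to recall the original earns the same credit. In both cases, an unintended contribution can decide the ranking.

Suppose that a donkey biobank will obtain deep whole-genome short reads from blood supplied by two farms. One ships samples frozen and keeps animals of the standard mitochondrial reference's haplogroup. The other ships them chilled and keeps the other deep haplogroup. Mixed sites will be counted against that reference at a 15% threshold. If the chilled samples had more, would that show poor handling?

The count is intended to reflect sample quality, but divergence from the reference contributes too, as mobility does to halos and forgetting does to rejections. The chilled samples should look worse even if handled perfectly, and a whole lineage could be thrown away.

Mapping across deep lineages inflates apparent heteroplasmy, even at high depth and mapping quality above 30. Before judging either farm, map every sample separately to a complete reference near each lineage's root, with identical settings, and keep its own-lineage alignment. Recount and compare the farms. Only then exclude samples above the upper quartile plus 1.5 times the interquartile range, pooling lineages if their distributions agree.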